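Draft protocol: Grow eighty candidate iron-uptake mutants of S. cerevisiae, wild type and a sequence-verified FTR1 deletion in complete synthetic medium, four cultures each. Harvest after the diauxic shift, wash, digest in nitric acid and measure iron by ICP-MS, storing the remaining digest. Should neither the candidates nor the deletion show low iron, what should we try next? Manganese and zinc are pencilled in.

Comments: A wrong control strain would be the natural suspect, but this one is verified. Notice instead that both the assay and its fallback follow things the organism needs, and such things may be kept stable even when acquisition falters.

Iron, manganese and zinc can all look normal without FTR1, so a second negative could make you abandon good candidates. On limited evidence, and by an unknown mechanism, the element that rises is molybdenum, which yeast does not require. Proceed as follows.

1. Rerun the stored digests for a wider panel including Mo, Cu, K and Mn, checking that Mo is quantifiable and raised in the deletion.
2. If it is, select high Mo, starting near Z = 3.5. Also keep low Fe or Cu, near −3.5, since other labs see those decreases.
3. Regard high Mo as possible iron deficiency, and test rescue with iron and with copper.
4. Test respiration on glycerol, particularly where low K and Mn suggest a mitochondrial cause.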